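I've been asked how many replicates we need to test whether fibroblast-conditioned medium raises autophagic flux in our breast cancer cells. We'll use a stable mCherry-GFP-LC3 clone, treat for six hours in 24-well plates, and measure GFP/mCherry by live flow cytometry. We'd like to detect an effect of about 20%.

Uneven transfection is the usual worry, but a stable clone removes it. What bothers me is that the denominator passes through the process being measured, so the quotient may misstate the effect I'm planning around. Western blots have this trouble when prolonged AKT inhibition lowers total AKT protein, for unknown reasons, and inflates the phosphorylated-to-total ratio.

My equivalent is mCherry, which lysosomes degrade after quenching GFP. By six hours it can fall almost as much. If green dropped 20% and red 15%, the ratio would move only about 6%, and an experiment sized for 20% could miss real flux.

Not every lab sees this, so I'll check both channels in three independent pilot experiments, including starvation. Cells expressing mCherry-GFP without LC3 will get identical treatments. For each colour, I'll take the fold change from same-plate unconditioned medium, then divide the reporter's by the control line's to get R. Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). I'll calculate replicate numbers from each score's variation between experiments and book the larger number.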